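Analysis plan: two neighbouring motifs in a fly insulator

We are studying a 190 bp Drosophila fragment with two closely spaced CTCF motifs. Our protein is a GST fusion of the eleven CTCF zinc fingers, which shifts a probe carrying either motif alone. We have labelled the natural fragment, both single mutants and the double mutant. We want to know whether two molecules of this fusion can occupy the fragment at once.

A missing shift with isolated fly CTCF fingers does not exclude binding by the whole protein. That matters when untested sites are being screened, where negatives require full-length GST-CTCF. Here the fusion already binds each motif, and the question concerns the fusion itself. We will therefore proceed with the fingers, which can resolve single and double occupancy as distinct bands.

We will titrate the fusion against all four probes, incubate for 15 minutes at room temperature, and separate the products on a cold native polyacrylamide gel. GST alone and an unrelated fragment will serve as specificity controls. Each band will be expressed as a fraction of the total signal in its lane.

We will conclude that both motifs are filled together if increasing protein produces a second, slower complex on the natural fragment that is absent from both single mutants. Each single mutant should retain the first complex, and the double mutant should remain free. Our conclusion will apply to purified components, with no claim about occupancy in cells.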